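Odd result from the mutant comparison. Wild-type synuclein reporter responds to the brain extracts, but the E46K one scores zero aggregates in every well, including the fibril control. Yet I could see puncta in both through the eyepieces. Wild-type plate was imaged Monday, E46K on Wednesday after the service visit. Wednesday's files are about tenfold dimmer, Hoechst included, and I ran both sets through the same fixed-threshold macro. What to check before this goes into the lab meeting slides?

Those zeros are almost certainly an imaging artefact, with Wednesday's puncta falling below your fixed threshold. The mutation wouldn't dim Hoechst tenfold, and you saw the puncta yourself. Open an E46K fibril control image, stretch the contrast and compare the puncta's pixel values with the macro's cutoff to confirm it.

The likeliest cause is a setting reset during the service, so compare the metadata from the two days for exposure, illumination power, gain, binning, objective and bit depth. A change from 16-bit to 12-bit scaling, for example, can cut values sixteenfold with little visible difference on an autoscaled display. If the settings match, look for a neutral density filter left in, a beam splitter sending most of the light to the eyepieces, or a poorly seated light guide, and ask the engineer what was changed.

The quickest way to separate microscope from sample is to reimage a few wells of Monday's plate with Monday's settings. If they are now dim too, it's the instrument. If they look as they did, Wednesday's acquisition or export is the suspect, and a fresh look at the E46K plate will show whether it is really dim.

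Once that's sorted, image both plates in one session, assuming they are fixed and have been kept cold and dark. Set the exposure so the brightest fibril control puncta don't saturate, and check the detection masks on positive and vehicle wells for each line, since the reporters may differ in expression. Report the percentage of cells with puncta, and have the macro output nuclear counts too, because a failed nuclear threshold can also produce zeros.

If you can't reimage in time, reanalyse both sets from the raw files with a threshold relative to local background, check a few fields by eye and label the result preliminary, as faint puncta may be lost. Keep the zeros off the slides. For now, you can say that both reporters formed visible puncta and quantification is pending.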